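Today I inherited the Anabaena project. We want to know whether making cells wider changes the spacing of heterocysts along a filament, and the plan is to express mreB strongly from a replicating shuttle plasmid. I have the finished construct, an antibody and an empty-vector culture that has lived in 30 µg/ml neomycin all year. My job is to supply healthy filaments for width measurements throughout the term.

The decision most likely to sink this is the neomycin dose. Cells are sensitive to how much MreB they contain, and if strong selection favors more plasmid copies, our normal medium could push it to lethal levels. I should be ready to work near 3 µg/ml. Even a fivefold cut might be too timid.

First, I'll include low-dose plates when recovering the strain. I have no established plate concentration, so this is insurance. Liquid cultures will begin at the vector dose divided by 15, which is 2 µg/ml, with a spare a little lower.

Second, I'll prepare 30, 15, 7.5, 3.8, 1.9 and 0.9 µg/ml. Plasmid-free filaments go into the same concentrations, because the bottom end may not select at all. Any other host we use later needs its own series, as one with less native protein might tolerate more.

Third, I have to be patient. A culture can look fine at around four times its sustainable dose and then collapse a few passages later. I'll take every flask through several subcultures, pelleting a sample at each. Blue or pink liquid above the pellet means that cells have lysed and spilled their phycobiliproteins.

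Fourth, I'll settle on a concentration that gives repeated growth, no lysis and a retained plasmid. If the plasmid-free filaments survive there too, I'll stick to early passages and check the plasmid often. Going back up into the lytic range would just cost me the strain.

Finally, I'll blot for MreB against the vector strain at the chosen dose, since carrying the construct doesn't prove overexpression. The control for widths and heterocyst spacing gets that dose too.

My rough figures come mainly from observations of BolA in Fremyella, without copy-number measurements. Anabaena on neomycin may land elsewhere, and the passages will show me where.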